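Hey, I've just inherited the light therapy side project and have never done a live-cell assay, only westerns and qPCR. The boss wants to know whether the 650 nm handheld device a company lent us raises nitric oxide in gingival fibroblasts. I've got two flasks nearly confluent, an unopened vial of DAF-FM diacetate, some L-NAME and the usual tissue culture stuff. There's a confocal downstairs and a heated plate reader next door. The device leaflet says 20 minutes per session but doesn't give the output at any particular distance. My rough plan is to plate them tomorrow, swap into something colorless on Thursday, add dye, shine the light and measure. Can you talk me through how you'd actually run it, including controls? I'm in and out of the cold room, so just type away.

I'd use the plate reader and treat Thursday as a pilot. Borrow a power meter and get an NO donor such as DEA NONOate, so a negative result is interpretable.

1. Seed 10,000 cells per well in a black, clear-bottom 96-well plate, leaving the perimeter for buffer.
2. Prepare HBSS with calcium, magnesium, glucose, 10 mM HEPES and 100 µM arginine, without phenol red or serum. Add 8 mM sodium pyruvate to most of it, since the cells' fuel can affect whether red light raises the signal. That's uncertain in fibroblasts, so save some without it to compare.
3. Clamp the device and measure its output at cell height. About 5 mW/cm² gives 6 J/cm² in 20 minutes. Check that it doesn't warm the wells.
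4. Assign six wells each to light and shielded sham, with and without 1 mM L-NAME, plus a light and sham set without pyruvate. Add donor wells (50 µM, freshly diluted), undyed cells and cell-free blanks.
5. Dissolve the dye to 5 mM in dry DMSO and load at 5 µM for 30 minutes at 37°C in darkness. Wash gently twice and rest for 20 minutes in 100 µL. Keep L-NAME in its wells from loading onward.
6. Read from the bottom at about 495/515 nm with fixed gain, add donor to its wells, illuminate and reread.

Subtract blanks, divide each well by its baseline and compare with sham in the same buffer. Expect a small effect at most, and repeat on three days. A rise blocked by L-NAME suggests NO synthase. If it persists, test the scavenger cPTIO before calling it NO.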